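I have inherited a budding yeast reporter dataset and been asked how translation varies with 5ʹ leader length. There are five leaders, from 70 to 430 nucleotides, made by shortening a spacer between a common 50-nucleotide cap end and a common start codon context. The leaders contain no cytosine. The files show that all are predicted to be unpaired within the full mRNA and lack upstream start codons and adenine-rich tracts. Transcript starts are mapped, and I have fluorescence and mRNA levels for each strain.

I should divide fluorescence by mRNA, plot it against length, and read the curve as the length dependence of this reporter. Nothing needs rebuilding.

I did pause over a nested set of unfolded leaders. Selecting against pairing can load a sequence with short cytosine-rich motifs that repress initiation in yeast. Each longer construct then holds more of them, and length looks several times costlier than it is. But that takes cytosines, and these leaders have none. The count is zero at 70 nucleotides and still zero at 430. The shortening was also internal, so the stretch where the initiation complex loads is the same throughout.

So I will calculate the ratio for each culture, scale it to the mean for the shortest leader, and fit its logarithm against length, looking at the residuals as usual. I will report the fold change across the series with a confidence interval from the biological replicates, and state that it applies to these unstructured leaders under these growth conditions.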